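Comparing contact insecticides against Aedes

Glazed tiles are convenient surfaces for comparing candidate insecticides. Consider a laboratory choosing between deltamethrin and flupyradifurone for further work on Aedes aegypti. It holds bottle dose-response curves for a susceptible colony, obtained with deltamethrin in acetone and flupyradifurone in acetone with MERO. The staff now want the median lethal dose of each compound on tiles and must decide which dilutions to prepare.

The two compounds need different ranges. Deltamethrin in plain acetone should act at roughly its bottle dose per area. Compounds requiring MERO can be one to two orders of magnitude weaker on tiles, and flupyradifurone may approach 200-fold. A series centred on its bottle value could kill almost nothing and wrongly eliminate it.

Choose the MERO concentration before the insecticide doses, since it can shift the whole curve. Begin near 2000 ppm, and reduce it if Aedes does not tolerate MERO-only tiles. In that fixed diluent, prepare fivefold dilutions covering 500 to about 0.006 mg/m². Surface dose equals concentration times volume divided by area, so 1.125 ml of 10 mg/ml on a 15 cm square supplies the highest dose.

Allow one hour of drying and 30 minutes of contact, then score at 24 hours. Fill in the rising part of the curve and verify nearly complete kill on independently coated batches. The expected gap rests on limited Anopheles evidence, so run bottles concurrently to measure it in Aedes.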